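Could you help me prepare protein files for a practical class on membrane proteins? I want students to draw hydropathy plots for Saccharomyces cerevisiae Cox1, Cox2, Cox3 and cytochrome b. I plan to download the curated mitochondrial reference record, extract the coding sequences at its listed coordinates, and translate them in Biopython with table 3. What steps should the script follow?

Protein files like these arise in two stages. A curator or a program first sets the boundaries of each coding sequence, and a genetic code then converts the enclosed codons into amino acids.

Table 3 can cause trouble at the first stage when MFANNOT is predicting budding yeast genes, since the program can choose AUA starts and misplace 5′ ends. That calls for comparing runs under tables 3 and 4 with curated homologs. Your boundaries, however, come straight from the curated reference. Nothing in your script chooses a start, so your plan is right as it stands.

1. Download the record in GenBank format, with its sequence and features together, and note the accession and version for the class handout.

2. Select the CDS features for COX1, COX2, COX3 and COB. COX1 and COB contain introns, so their full gene spans are unsuitable for translation. Leave out the separate CDS features for intron-encoded proteins.

3. Use each feature's extract method to obtain the nucleotides. This joins the exons and handles the strand, and it avoids the off-by-one errors that come with manual slicing.

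4. Call translate with table=3 and remove the terminal stop symbol. This table reads UGA as tryptophan, CUN as threonine and AUA as methionine, as Saccharomyces mitochondria do. Table 4 would put leucine at CUN and isoleucine at AUA, making those positions look too hydrophobic.

5. Confirm that each protein has no internal stops and matches the translation stored in the record. If one differs, check your feature selection and table argument.

6. Write the four proteins to a FASTA file with clear names, and give all the students the same hydropathy scale and window size.

Go ahead with the reference coordinates and a single translation under table 3.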